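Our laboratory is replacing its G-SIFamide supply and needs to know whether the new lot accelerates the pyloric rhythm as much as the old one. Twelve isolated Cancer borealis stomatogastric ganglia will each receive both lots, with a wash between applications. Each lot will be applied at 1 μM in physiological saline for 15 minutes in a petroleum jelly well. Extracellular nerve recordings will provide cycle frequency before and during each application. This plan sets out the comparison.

G-SIFamide can leave a ganglion's gastric mill response suppressed for hours after a single exposure, even while its pyloric response looks normal. This happens with 1 μM peptide in hemolymph or 10 μM in saline, and gastric mill comparisons under those conditions need separate ganglia. Our applications are all 1 μM in saline, which causes no detectable desensitization, and our outcome is pyloric frequency. We will therefore use an ordinary crossover, which removes much of the variation between animals.

1. Randomly assign six ganglia to receive the old lot first and six to receive the new lot first. Code the tubes so that the analyst cannot identify them.
2. Cut the descending inputs and allow each desheathed ganglion to settle for 30 minutes.
3. Record a 15-minute saline baseline in the well, followed by 15 minutes with the first lot. Exchange the well contents three times at each change. Handle baseline and peptide incubations alike, because standing solution can warm by up to 3°C.
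4. Wash with flowing saline for 60–90 minutes and confirm that frequency is stable near its starting value. Record a new baseline and apply the second lot in the same way.
5. Omit the first minute of every incubation and calculate mean pyloric frequency over the next 800 seconds. Define each response as frequency in peptide minus frequency in the preceding baseline.
6. For each ganglion, calculate d as the new-lot response minus the old-lot response. Plot these differences by application order as a routine check for drift.
7. Report the mean difference with its 95% confidence interval, mean(d) ± 2.20 × SD(d)/√12.

We will accept the new lot if this interval lies entirely within a tolerance chosen before recording begins. Both applications from every ganglion belong in the analysis.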